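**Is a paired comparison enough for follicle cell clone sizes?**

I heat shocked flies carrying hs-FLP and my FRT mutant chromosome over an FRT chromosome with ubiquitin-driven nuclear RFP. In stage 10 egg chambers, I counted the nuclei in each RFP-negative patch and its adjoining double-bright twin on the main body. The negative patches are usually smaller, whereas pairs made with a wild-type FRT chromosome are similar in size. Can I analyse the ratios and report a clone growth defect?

Yes, go ahead. Genotypes in older chambers become doubtful when clones are labelled by actin-Gal4 driving GFP after loss of tub-Gal80. In that arrangement, non-mutant cells may turn green from stage 6, probably because repression is overwhelmed, and they dilute the phenotype. Your RFP is expressed directly from a ubiquitin promoter. There is no Gal80 repression to fail, so stage 10 is fine.

Dissection damage can also produce marker-negative patches, but it doesn't generate an adjoining double-bright twin. You already have one for every clone, away from the naturally brighter polar and stalk cells.

For each pair, calculate log2(mutant cell count/twin cell count). Zero means equal sizes, and −1 means that the mutant clone is half as large. Average these values within each female, then compare mutant and wild-type FRT females, reporting the difference with a confidence interval. A reliably lower ratio supports a clone growth defect. The counts alone won't tell you whether the cells divided less often or were lost.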